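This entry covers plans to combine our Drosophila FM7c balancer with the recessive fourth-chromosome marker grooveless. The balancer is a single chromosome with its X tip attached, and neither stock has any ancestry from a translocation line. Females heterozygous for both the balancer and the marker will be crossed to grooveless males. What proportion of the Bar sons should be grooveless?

Plan on about half, using ordinary Mendelian ratios. That class dies when a balancer's essential X tip sits on an unmarked fourth, as occurs in FM7-A, Tb¹, but our balancer carries its own tip.

1. Use virgin females, so that every father contributes grooveless.
2. Raise at least eight offspring per male needed, because sex, balancer and marker each halve the yield.
3. Add spare vials, because balancer males can be less vigorous.
4. Collect the grooveless Bar sons without a preliminary test cross, because intact balancers in these backgrounds need none.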